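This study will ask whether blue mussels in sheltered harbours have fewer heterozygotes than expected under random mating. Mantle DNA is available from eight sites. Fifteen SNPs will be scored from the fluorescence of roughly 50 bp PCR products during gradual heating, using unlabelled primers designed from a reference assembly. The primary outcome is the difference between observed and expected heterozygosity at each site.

Any assay showing multiple heterozygote shapes will have its primer sites sequenced, and will be replaced if they vary. Even a 5' mismatch can handicap one chromosome in early cycles, making heterozygotes resemble homozygotes for the fully matched allele. Accepting automatic calls could thus create a heterozygote deficit, while filtering on Hardy-Weinberg proportions could erase a real one.

After checking entire primer footprints against available sequences, we will examine normalised and derivative curves from about 24 mussels spanning the sites. Atypical samples will be rerun and scored as missing if still atypical. For each flagged assay, flanking primers will be used to sequence approximately 500 bp centred on the SNP in one atypical heterozygote, one typical heterozygote and one homozygote. Flanking primers are necessary because assay products carry the primers' own sequence.

Retained markers will be verified in each population by replication and by sequencing every curve group, including apparent homozygotes, which could conceal complete dropout. Because support for the 5' effect is modest, we will report mismatch positions alongside agreement between curve calls and sequence calls.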